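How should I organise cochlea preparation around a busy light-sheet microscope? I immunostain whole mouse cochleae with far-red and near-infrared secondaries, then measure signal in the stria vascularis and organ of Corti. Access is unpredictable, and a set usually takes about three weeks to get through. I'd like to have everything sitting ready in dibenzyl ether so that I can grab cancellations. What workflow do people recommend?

For samples on standby, clear in ethyl cinnamate instead. Many dyes tolerate dibenzyl ether, but a week or two in it brings up false strial fluorescence at 647 nm and, almost always, 790 nm. This can become brighter than your staining and inflate the stria relative to the organ of Corti. Because it is local, subtracting nearby background won't rescue you.

Take trimmed, agarose-embedded cochleae through hour-long steps of 20, 40, 60, 80 and 100% ethanol, then leave them overnight in fresh 100%. Move them straight into ethyl cinnamate for at least a night, and store them at room temperature away from light. Skip the rocker, which can break the organ of Corti.

Expect several weeks of stability, but more residual strial pigment, so try your target on one ear first. If you need dibenzyl ether, clear small batches for firm bookings and finish imaging inside a week.

The timings are only one laboratory's qualitative experience. Store no-primary controls alongside your samples and watch each channel for rising strial intensity.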